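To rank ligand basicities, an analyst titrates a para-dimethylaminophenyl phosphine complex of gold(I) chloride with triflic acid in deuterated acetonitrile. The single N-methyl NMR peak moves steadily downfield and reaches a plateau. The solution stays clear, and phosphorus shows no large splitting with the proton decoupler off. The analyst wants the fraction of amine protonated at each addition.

A two-state treatment requires the complex to remain whole. Silver analogues can violate this by shedding AgCl and forming phosphonium, which is why they are protonated with cold HCl. This complex contains firmly bound gold and shows no one-bond P–H splitting, so the triflic acid data can be used directly.

Fast proton exchange gives a population-weighted shift, δ = (1 − f)δ₀ + fδ₁, where δ₀ is the initial shift and δ₁ is the plateau. Rearranging gives the protonated fraction, f = (δ − δ₀)/(δ₁ − δ₀). Apply this at each addition.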